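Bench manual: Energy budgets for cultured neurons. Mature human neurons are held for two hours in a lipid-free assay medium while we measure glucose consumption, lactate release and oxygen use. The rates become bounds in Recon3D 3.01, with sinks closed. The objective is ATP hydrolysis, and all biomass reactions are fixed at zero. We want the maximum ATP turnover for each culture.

Recon3D 3.01 fails on lipid-free medium when it must make biomass phospholipids, whose Rtotal acyl placeholders it cannot synthesise. This calculation requires no biomass, so use the network unchanged.

1. Leave ATP hydrolysis open while closing other demands, because it is the objective.
2. Check that ATP production is zero with all uptake shut, since an energy-generating loop would inflate the answer.
3. Apply each culture's measured rates with their uncertainties, so that noise does not make the problem infeasible.
4. Maximise ATP hydrolysis and report it, since glycolysis and respiration need no generic acyl groups.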